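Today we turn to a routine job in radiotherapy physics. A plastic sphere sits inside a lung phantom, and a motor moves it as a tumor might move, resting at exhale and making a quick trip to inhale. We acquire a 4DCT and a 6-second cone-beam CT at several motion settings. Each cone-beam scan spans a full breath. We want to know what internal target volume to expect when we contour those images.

A hasty prediction says that one breath shows nearly the whole path, and at large amplitudes that badly overstates what you can contour. Briefly visited positions appear in few projections and become faint smears. The envelope collapses abruptly, leaving little beyond the sphere at exhale.

So decide the regime first. For diameter d and amplitude A, meaning half the travel, calculate the static volume V = πd³/6 and the swept volume V + πd²A/2. The 4DCT maximum intensity projection, or MIP, should approach the latter. With a 2 cm sphere and cos⁶ motion, expect the MIP volume up to 10 mm amplitude. From 15 mm, expect only 1.2V, about 5 cc, which is 40% of the MIP or less. Between those amplitudes, measure instead of interpolating.

Contour at −600 HU, remove artifacts in a fixed lung window, and confirm with a 60-second scan. A collapsed contour looks dense and convincing, but it is never the true envelope. The evidence covers one sphere size and one scanner model, so sweep the amplitude on your own setup.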